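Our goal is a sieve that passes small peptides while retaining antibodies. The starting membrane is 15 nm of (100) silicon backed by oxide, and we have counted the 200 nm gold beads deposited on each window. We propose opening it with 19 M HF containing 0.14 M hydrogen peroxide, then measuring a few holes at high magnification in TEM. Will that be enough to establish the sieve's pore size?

Change the bath first, because it may give openings of the right width and the wrong length. At your oxidant level, beads can plow along an ultrathin film even when HF dominates the mixture. The resulting slits are less than 10 nm across but may run for micrometers, and could admit proteins that a round hole would exclude. Tight TEM views can miss their extent.

Aim for 20 mM peroxide without weakening the acid. Add one part 30% H2O2 to 160 parts water and 320 parts 49% HF by volume, and use it fresh. Mask exposed oxide on the reverse, then treat each small chip with 10–20 µL for roughly a minute. Strict HF precautions are essential, as tiny skin exposures can be deadly.

This recipe may need adjusting for your doping, so qualify one membrane first. Search SEM views spanning several micrometers, and respond to slits by halving the peroxide alone. Confirm circular oxide undercuts with differential interference contrast. Then take your TEM measurements, expecting diameters around 4–5 nm, and test antibody retention directly.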